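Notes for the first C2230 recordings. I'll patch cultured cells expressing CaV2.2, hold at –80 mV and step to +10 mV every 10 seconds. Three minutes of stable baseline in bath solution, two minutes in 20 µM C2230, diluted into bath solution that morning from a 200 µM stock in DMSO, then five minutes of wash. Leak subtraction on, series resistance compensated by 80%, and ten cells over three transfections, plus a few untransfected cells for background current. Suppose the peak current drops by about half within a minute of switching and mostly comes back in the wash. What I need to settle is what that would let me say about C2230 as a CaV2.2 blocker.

Your peak current depends on channel availability, driving force and access resistance, so it can respond to anything that changes with the solution. Going from a 200 µM stock to 20 µM is only a tenfold dilution, which puts 10% DMSO on the cell, against none in the baseline or wash.

That is roughly 1.4 M solvent, about a hundred times the usual 0.1%. It imposes a large osmotic transient, perturbs the membrane and channel gating, lowers conductivity and dilutes your charge carrier by a tenth. Even if C2230 were inert, you could plausibly see a fast, largely reversible halving of the current. Recovery argues against rundown, but fits solvent washout just as well as drug washout. Leak subtraction and untransfected cells cannot reveal a solvent effect on CaV2.2 itself.

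As planned, you could say only that C2230 in 10% DMSO reversibly reduces the current. The compound may well be a blocker, but its share cannot be judged from these recordings. Make a 20 mM stock, solubility permitting, dilute it 1:1,000, and include 0.1% DMSO in the baseline and wash, with a vehicle-only switch as well. If the drop persists, you can report reversible inhibition of CaV2.2 at 20 µM from a holding potential of –80 mV.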